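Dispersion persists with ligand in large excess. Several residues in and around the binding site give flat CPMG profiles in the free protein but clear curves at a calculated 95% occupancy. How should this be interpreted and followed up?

The likeliest explanation is ordinary binding exchange. At 95% occupancy, the remaining 5% of free protein is an ideal minor state for CPMG, which can detect populations near 1%. True occupancy may also be lower if the ligand is poorly soluble or Kd differs in the NMR buffer. The main alternative is motion within the complex, such as a loop rearrangement or a second ligand pose.

To distinguish them, repeat at roughly three and ten times the free ligand concentration, holding pH, DMSO and temperature constant. With binding exchange, kex rises and the dispersion shrinks. Motion within the complex gives curves that level off and stop responding to ligand. Dispersion that keeps growing suggests weak secondary binding or aggregation.

Record two fields and fit the concentrations together. For simple binding, kex equals koff plus kon times free ligand, and the fitted shift differences match those between the free and bound spectra. That comparison is worth making first with your existing data. Residues that disagree and retain dispersion may need a three-state model.

If solubility prevents higher concentrations, go down to about 80% and 90% occupancy and test the same predictions, checking dissolved ligand by proton NMR against a standard. Claim bound-state dynamics only once binding alone fails to explain the series.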